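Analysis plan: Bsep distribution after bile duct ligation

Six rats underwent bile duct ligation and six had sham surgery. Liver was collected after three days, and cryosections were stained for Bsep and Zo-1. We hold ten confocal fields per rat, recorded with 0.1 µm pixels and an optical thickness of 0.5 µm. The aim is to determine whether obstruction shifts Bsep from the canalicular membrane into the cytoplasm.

The primary outcome will be junctional Bsep relative to nearby cytoplasm, M/(N + F). M is the signal within 0.25 µm of each Zo-1 maximum, N is the following 0.5 µm outward, and F is a deeper 1 µm cytoplasmic band. Each is totaled across both sides. Retrieval predicts a decrease.

The canalicular center will be excluded. At this optical thickness, weak central staining may reflect open lumen as easily as Bsep loss. This is the probable, though unproven, reason that center ratios and inside/total fractions are less sensitive.

Profiles measuring 8 by 0.3 µm will cross straight, unbranched canaliculi at right angles. Eligibility will depend only on Zo-1, which must show peaks 0.8–2.5 µm apart, heights within 15%, a valley below 20% of the smaller peak, and flat tails. Spacing limits will be adapted if ligation has dilated the canaliculi. We will retain the best 20–30 per field, weighting symmetry and valley depth equally.

Rats will be the replicates. We will check agreement among shams and report whole-profile variance as a cross-check.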